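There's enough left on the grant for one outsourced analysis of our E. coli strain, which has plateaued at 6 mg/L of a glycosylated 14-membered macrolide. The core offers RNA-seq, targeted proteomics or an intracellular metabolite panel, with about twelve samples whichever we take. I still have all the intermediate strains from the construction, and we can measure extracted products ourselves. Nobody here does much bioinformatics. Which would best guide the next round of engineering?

I'd take targeted proteomics, provided the quote covers method development for your enzymes. It gives a manageable table that points to genes needing better expression.

First, measure aglycone and intermediates across your construction series to find where titre drops. If molar glycoside plus aglycone falls far below the aglycone-only strain's output, sugar supply may be limiting even with no aglycone left. In that case, try deleting any competing TDP-sugar genes (rmlC, wecDE, vioAB) before spending the money.

Then submit the final strain and three informative predecessors in biological triplicate, harvested during active production. Send soluble fractions so inclusion bodies don't mislead you, and ask for two or three peptides per protein, with labelled standards if you want to compare different enzymes.

The metabolite panel is better if your results already implicate precursor supply, but only if it covers acyl-CoAs and TDP-sugars, which many don't. RNA-seq comes last because it misses translation and folding problems. Since abundance doesn't prove activity, test your leading suspect with an extra gene copy.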